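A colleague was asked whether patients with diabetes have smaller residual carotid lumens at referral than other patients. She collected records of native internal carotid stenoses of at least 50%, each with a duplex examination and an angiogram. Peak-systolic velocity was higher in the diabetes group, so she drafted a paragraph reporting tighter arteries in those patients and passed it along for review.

Comparing velocities is where nearly anyone would start, but it cannot distinguish tighter lesions from longer ones. Once a stenosis reaches about 7 mm, greater length is associated with a faster jet through the same opening. At 5 mm², another 10 mm predicts roughly 0.6 m/s more. Her groups could have identical areas.

She should reopen the angiograms and record each lesion's full diastolic length, L, in millimetres, from the view showing it longest. She can then compare the groups on length and on estimated area in mm², calculated as 0.31 × L/(peak-systolic velocity − 2.02) and checked against 0.12 × L/(end-diastolic velocity − 0.63), with velocities in m/s.

Lesions under 7 mm need flagging. She should omit those with near-zero or negative denominators, areas above the normal distal lumen, heavy calcification, near-occlusion or opposite-side stenosis of at least 50%, and report the losses by group.

The relationship has not appeared consistently elsewhere. Before rewriting her conclusion, she should obtain densitometric areas for some patients and verify that her estimation errors are unrelated to length.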